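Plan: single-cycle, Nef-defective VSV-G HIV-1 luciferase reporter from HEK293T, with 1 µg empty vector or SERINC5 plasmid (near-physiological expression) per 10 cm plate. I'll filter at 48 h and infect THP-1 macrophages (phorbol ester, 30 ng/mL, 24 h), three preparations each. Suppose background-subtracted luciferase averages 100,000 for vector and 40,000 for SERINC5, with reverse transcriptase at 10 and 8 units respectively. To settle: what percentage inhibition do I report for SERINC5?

I want infectivity per particle, so I first have to allow for the SERINC5 stocks containing a little less virus. Taking the readings to come from equal volumes, vector gives 100,000 divided by 10, or 10,000 per reverse transcriptase unit. SERINC5 gives 40,000 divided by 8, or 5,000. The raw 60% drop therefore includes a 20% reduction in particle yield.

Is that division fair? It assumes luciferase rises in proportion to input. The doses differ by only a fifth, so modest curvature would move the answer by a few points. To explain the whole drop, 20% less virus would have to give 60% less signal, which is implausibly steep for a single-cycle reporter.

I also pause over VSV-G, which is largely resistant to the classical SERINC5 block at entry. That makes me cautious about calling this a fusion defect, but it doesn't alter the measurement. Luciferase reflects everything from entry through to reporter expression, and I am only putting a number on that overall outcome.

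I would report 50% inhibition of reverse transcriptase-normalised infectivity in THP-1 macrophages, meaning a twofold reduction relative to empty vector. For the final figure, I would normalise each preparation to its own reverse transcriptase value and give the mean and spread of the three.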